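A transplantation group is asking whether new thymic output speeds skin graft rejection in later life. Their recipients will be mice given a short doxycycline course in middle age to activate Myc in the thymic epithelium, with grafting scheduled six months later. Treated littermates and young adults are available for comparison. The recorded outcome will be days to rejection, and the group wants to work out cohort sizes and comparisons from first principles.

Begin with one induced mouse. With probability p its thymus returns to youthful size, and otherwise it remains like an aged control's. Take p as roughly a third until a pilot supplies a local value, because the supporting evidence is slight.

If regrowth shifts rejection time by d, the average transgenic shifts by only p × d. Required sample size varies with the inverse square of the shift, so comparing genotypes costs about 1/p² times as many recipients, or eight to nine times.

Separating the mixture restores the full contrast and takes only n/p inductions for n responders. For fifteen, induce at least 45, plus a margin.

The separating measurement must track regrowth, which excludes the reporter, as it is expressed similarly either way. It must also precede surgery, whose stress can shrink the thymus. Ultrasound meets both conditions once calibrated. Scan ungrafted young, aged and induced animals, regress their thymic cell counts on volume, then set and validate a boundary. Apply it shortly before grafting.

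Three aged groups follow: enlarged, unenlarged and littermate. Compare the first with each of the others, using young recipients as a benchmark. Because nobody assigned regrowth at random, examine baseline health and give p and the pooled estimate alongside.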